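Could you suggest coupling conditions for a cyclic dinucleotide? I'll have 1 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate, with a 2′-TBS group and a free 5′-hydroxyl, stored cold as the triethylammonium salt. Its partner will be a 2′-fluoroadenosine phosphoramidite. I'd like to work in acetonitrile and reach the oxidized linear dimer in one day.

Your intermediate is already past a deprotection that normally happens just before coupling, which invites a shortcut. However, the conditions that remove a group also act on the rest of the material. They may be what makes it soluble, and a stronger promoter does little for a reactant lying on the bottom of the flask.

That is the risk with your salt. Put straight into acetonitrile, it dissolves sparingly and couples badly, and you could spend the day on extra pyridinium trifluoroacetate or ethylthiotetrazole to no benefit. After dichloroacetic acid and pyridine, it dissolves better and couples with no activator added. The acid form is probably responsible, though the actual species is uncertain.

So treat it as though the DMT were still on. Dissolve it in 12 mL of dichloromethane, add 180 µL of water and 12 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes. Add 1.45 mL of pyridine, evaporate, and co-evaporate three times with anhydrous acetonitrile. Avoid washes and columns, which could remove the pyridinium salt that probably activates the amidite.

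Make sure that the residue dissolves in 2.5 mL of anhydrous acetonitrile. Only then add 1.3 mmol of amidite in enough acetonitrile to make 10 mL. Stir for 10 minutes at room temperature, and oxidize with 3 mmol of tert-butyl hydroperoxide for 30 minutes.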